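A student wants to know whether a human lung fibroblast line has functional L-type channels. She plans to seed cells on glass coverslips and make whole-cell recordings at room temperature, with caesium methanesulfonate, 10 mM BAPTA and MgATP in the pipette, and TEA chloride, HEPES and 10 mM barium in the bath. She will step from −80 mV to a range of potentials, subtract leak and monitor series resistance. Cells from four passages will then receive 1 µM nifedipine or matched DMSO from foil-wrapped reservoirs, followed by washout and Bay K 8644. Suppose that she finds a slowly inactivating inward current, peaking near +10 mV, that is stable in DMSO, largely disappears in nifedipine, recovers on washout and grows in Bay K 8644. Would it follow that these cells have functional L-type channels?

Let me consider what else could produce an inward current in these solutions. Caesium inside and TEA outside suppress potassium currents, and the bath contains no added sodium, leaving barium as the obvious carrier. Chloride leaving the cell would also register as inward current, but with methanesulfonate inside and chloride outside, chloride current near +10 mV should be outward. The BAPTA should also suppress calcium-activated conductances.

Strong calcium buffering could deplete stores and open store-operated channels, some of which pass barium. Those currents grow at negative potentials, however, and would not give a depolarisation-activated peak near +10 mV. T-type channels could be available from −80 mV, but they inactivate quickly and peak at more negative voltages. Other high-voltage-activated calcium channels could resemble the observed current, so the identification depends on the drugs.

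Rundown is the obvious way to mistake a fading current for block, but stability in DMSO and recovery on washout argue strongly against both rundown and a solvent effect. Nifedipine is light-sensitive, which the foil addresses. It can affect other channels at higher concentrations, but 1 µM is reasonably selective, and the potassium channels it might touch are already suppressed. Enhancement by Bay K 8644 adds evidence in the opposite direction. I cannot see how a leak-subtraction error or drifting series resistance would reproduce that whole sequence, especially with resistance being monitored.

I also ask whether barium and room temperature make the result too artificial. Barium enlarges the current and slows inactivation, so these recordings would not measure normal calcium entry, and they would not identify the channel subtype. Her question, though, is only whether functional L-type channels are present, and the current appears before any agonist is applied.

Yes, I would conclude that this line has functional L-type channels under her culture conditions, and I would go ahead as planned. The voltage dependence, reversible block and agonist response agree, so I am very confident that the risk of mistaking another conductance for them is small.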